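Anyone following S-nitrosoglutathione breakdown by ultraviolet absorbance would assume that whatever absorbance remains is unreacted compound. According to my reading, a thiol and enough selenite can finish the reaction in minutes, after which secondary products absorb at the same wavelength. A completed reaction then looks stalled.

Something comparable troubles calcium imaging in the excised inner ear. Damaged tissue can brighten without any indicator, probably as supporting cells shrink and change how light travels, making the response seem stronger and wider. What I take from both is that choosing a detection channel for a target doesn't give it sole occupancy.

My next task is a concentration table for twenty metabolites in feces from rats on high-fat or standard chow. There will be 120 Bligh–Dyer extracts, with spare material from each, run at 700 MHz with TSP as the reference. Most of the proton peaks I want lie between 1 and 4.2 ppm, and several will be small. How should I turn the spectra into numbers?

I will be reading small signals out of a crude mixture. A detector sums all contributors, and when the unwanted ones vary, no single blank represents them. For the ultraviolet wavelength, read my integration window; for the secondary products or brightening tissue, read whatever else survives extraction. If that supplies a fifth of an integral, my concentration is 25% too high, and unequal contributions could pass for an effect of fat.

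The particular fact I need is that Bligh–Dyer can leave fecal spectra with broad, variable background across 1–5 ppm, however crisp the TSP and metabolite lines. If filtering all 120 is impractical, I'll ultrafilter matched aliquots from each diet through 3 kDa membranes, rinsed ten times. I'll then subtract a running local minimum from the unfiltered spectra, trying search widths around 175 Hz. Too narrow erodes peaks, and too wide leaves background. The width that best reproduces the filtered baselines goes on every spectrum before I exclude water and integrate.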